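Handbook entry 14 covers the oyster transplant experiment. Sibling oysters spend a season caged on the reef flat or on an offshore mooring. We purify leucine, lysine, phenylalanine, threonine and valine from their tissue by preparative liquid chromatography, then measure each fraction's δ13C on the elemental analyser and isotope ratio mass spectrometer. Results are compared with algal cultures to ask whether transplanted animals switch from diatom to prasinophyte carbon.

No isoleucine fraction is collected, and separating these two algae can depend on it, whatever the instrument.

1. Fit discriminant models to the cultures with and without isoleucine, subtracting each sample's panel mean each time, because separation belongs to the exact panel.
2. Compare cross-validated diatom–prasinophyte confusion, because overall accuracy can conceal this overlap, and only one library documents it.
3. If they merge, collect isoleucine too. Prioritise it over lysine, which is more dispensable.
4. If that is impossible, pool the two sources and report the switch as untestable, because separate labels would mislead.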